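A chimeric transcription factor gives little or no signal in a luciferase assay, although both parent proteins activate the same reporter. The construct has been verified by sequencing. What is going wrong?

Most likely the chimera is unstable or misfolded because a junction interrupts a structured region, which sequencing cannot reveal. Start with a western blot beside both parents, using a shared tag, and consider these causes in order:

- If the protein is scarce or clipped, suspect folding. Move the junction into a loop or conserved stretch outside the predicted domains, or add a flexible linker of 10 to 15 residues between independent domains.
- If it is abundant, it may no longer bind DNA, because the swap altered domain spacing or mismatched the dimerization surfaces. Check by gel shift, and take the DNA-binding and dimerization regions from one parent.
- If it binds, it may lack an activation domain, especially if the parents carry theirs at opposite ends. Rescue by a VP16 fusion supports this, and restoring the missing region is the fix.
- If immunostaining shows it is cytoplasmic, add a nuclear localization signal.

Before recloning, look at the raw normalization readings. If those are low too, suspect toxicity or a poor DNA preparation, and repeat with fresh plasmid over a tenfold to twentyfold dose range, which also reveals squelching.

Should nothing stand out, build the reciprocal chimera and two or three shifted junctions in parallel. Until one works, the inactive construct says little about what the swapped region normally does.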